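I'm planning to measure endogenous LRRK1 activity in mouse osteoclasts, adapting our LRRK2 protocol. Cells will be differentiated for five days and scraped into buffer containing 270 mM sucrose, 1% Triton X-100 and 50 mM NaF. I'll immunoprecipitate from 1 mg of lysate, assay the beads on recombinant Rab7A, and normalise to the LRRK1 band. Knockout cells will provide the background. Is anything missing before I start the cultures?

You are borrowing extraction conditions from one enzyme and relying on them to keep another working. Even related proteins can differ in what they tolerate, and one that has lost activity may still bind its antibody perfectly well. Normalising to the captured protein corrects for how much you have, but says nothing of its condition. Your knockout won't reveal such damage either, so if the borrowed buffer weakens LRRK1, you could report that osteoclasts contain a mostly idle kinase.

There is a specific reason to suspect the detergent. When LRRK1 is overexpressed in HEK293 cells, 1% Triton gives normal recovery but low activity, whereas 0.3% CHAPS or 1% digitonin keeps it closer to recombinant enzyme. Triton may separate an active multimer, though that hasn't been tested. The evidence is slim, and whether endogenous mouse protein suffers equally needs checking.

Use your first culture for a pilot. Lyse matched wells in 1% Triton or 0.3% CHAPS, wash both sets of beads without Triton, and assay them beside recombinant LRRK1. Calculate (phospho-Rab7A / total Rab7A) / LRRK1 signal. If the sensitivity carries over, CHAPS should give a higher value at similar recovery, and you should adopt it for the kinase assays. For direct blots of cellular phospho-Rab7A, stay with Triton, as the milder detergents can halve Rab7A extraction.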